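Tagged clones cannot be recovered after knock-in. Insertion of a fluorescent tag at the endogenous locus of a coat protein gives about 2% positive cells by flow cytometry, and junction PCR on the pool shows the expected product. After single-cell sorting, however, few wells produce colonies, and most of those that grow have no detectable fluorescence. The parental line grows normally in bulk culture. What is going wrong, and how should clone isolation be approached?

Most likely, the cells survive poorly when sorted alone, and the gate includes many false positives. At 2%, a dim endogenous signal is easily confused with autofluorescent, stressed cells or transient donor expression. Junction PCR shows only that some correct insertions exist. The other main possibility is that the tag impairs the coat protein, so true positives are selectively lost.

1. Test cloning efficiency by sorting one plate each of parental cells, tag-negative cells and tag-positive cells. Poor growth on all three implicates sorting or isolation. Poor growth only among positives suggests unhealthy cells in the gate or a harmful tag.
2. Wait 7 to 10 days after editing, then gate on live singlets against parental and donor-only controls. Plotting the tag against a neighbouring empty channel helps, because autofluorescent cells fall on the diagonal.
3. Enrich a few thousand positives in bulk and follow them for two weeks. Check by microscopy for the expected pattern, such as ER exit site puncta for COPII. Stable, correctly localised signal justifies cloning, whereas progressive loss of such cells suggests a fitness cost.
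4. Clone from the enriched pool using a 100 µm nozzle at low pressure, into 50% filtered conditioned medium with up to 20% serum. Allow two to three weeks and keep slow colonies, since the fastest may be unedited. If parental cells still fail, plate a few hundred cells per 10 cm dish and pick colonies.
5. Genotype both junctions and across the locus, sequence the products, and blot for the fusion. Include some existing dark clones, because a correct knock-in can be too dim for a routine microscope. Check the untagged allele too, as it often carries an indel.

If the tag is harmful, try the other terminus, a longer flexible linker or a smaller tag, and favour heterozygous clones with an intact second allele. For many imaging experiments, a validated, twice-sorted pool is sufficient, so freeze some early.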